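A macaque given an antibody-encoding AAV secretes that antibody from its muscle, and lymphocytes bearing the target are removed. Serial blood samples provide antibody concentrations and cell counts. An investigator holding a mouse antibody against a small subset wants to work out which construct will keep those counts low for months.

At steady state, concentration equals production divided by clearance. Anti-drug antibodies raise clearance, but a few µg/mL can deplete a sparse target, while muscle can supply tens. Modest responses are therefore tolerable. Strong responses correlate with heavy somatic mutation, so extrapolating from HIV antibodies can overstate the danger of mouse domains.

It follows that one should first pilot unchanged variable domains on rhesus IgG1-LS, with three miR-142 target sites, in intramuscular AAV9 at 3 × 10^12 genome copies/kg without immunosuppression. Evidence remains sparse, so verify lasting antibody levels and depletion.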